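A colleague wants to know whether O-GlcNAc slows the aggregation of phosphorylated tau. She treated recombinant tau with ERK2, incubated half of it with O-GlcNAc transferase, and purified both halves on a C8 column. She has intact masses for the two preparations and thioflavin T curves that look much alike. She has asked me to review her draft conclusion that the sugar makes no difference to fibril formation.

Her sample may carry too little sugar to test this. Glycosylation is incomplete, and C8 does not detectably enrich it once tau is phosphorylated. She should divide the mass difference between her preparations by 203 Da to see the average sugar count. To raise it, she should glycosylate fresh tau, keep the sugar-rich C8 fractions identified by mass, and put the poor fractions through both steps again. ERK2 comes last, since the sugar barely changes its total phosphate addition. She can then repeat the aggregation assay against a control with matching phosphate content.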